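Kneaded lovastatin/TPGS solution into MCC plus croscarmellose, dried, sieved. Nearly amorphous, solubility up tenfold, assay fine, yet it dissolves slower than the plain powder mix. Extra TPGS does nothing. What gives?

Most likely, drying the drug with the MCC has made dense granules that don't fall apart. Kneaded MCC can shrink and harden on drying, TPGS acts as a waxy binder, and croscarmellose can lose some effectiveness after wetting and drying, especially if the solvent contained water. The drug is then amorphous and more soluble but slow to escape, whereas the plain mix disperses at once. That would also explain why extra TPGS doesn't help.

The quickest check is to grind a little gently, pass it through a 150 µm sieve and run it beside the unground material, watching the vessel. Then work through these in order:

1. If grinding speeds release, or intact grains remain in the unground run, granule structure is the problem. Knead the solution into croscarmellose alone, about 2.5 parts per part of drug. Use less liquid per addition, mix only until evenly damp and use anhydrous ethanol or acetone. Dry, sieve below 250 µm, then blend in the dry MCC and 4 to 5% fresh croscarmellose or crospovidone.
2. If even the fine powder clumps or feels greasy, there is too much TPGS. It melts near bath temperature and can gel as it hydrates. Cut it to around 2 to 5% of the powder and add 1 to 2% colloidal silica.
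3. If the material sits in a mound under the paddle, you have coning, which is common with dense MCC. A jump in release when you go from 50 to 100 rpm supports this. Compare both formulations at 75 rpm.
4. If the concentration peaks and falls, or stalls early despite good dispersion, the drug is probably recrystallising. Look for needles in the wet residue under a microscope, and add HPMC or PVP at one to two parts per part of drug, bearing in mind that both also bind.

For the next batch, I'd add the MCC after drying. Drying with MCC speeds release in some formulations, so compare both orders at the same composition and sieve fraction, alongside your plain mix. Then, if needed, combine lighter mixing, less TPGS and disintegrant added after drying. If that is still slow, replace half or more of the MCC with lactose or mannitol, which dissolves away and opens pores. Chilling the dried mass in a sealed bag before sieving helps stop the TPGS smearing.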